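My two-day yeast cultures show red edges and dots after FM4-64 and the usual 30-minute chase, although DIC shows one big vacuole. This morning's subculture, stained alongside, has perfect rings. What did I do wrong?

You probably did nothing wrong, and the older cells just need a longer chase, roughly three hours. After two days they have used up their glucose and deliver dye much more slowly, so at 30 minutes it is still in the plasma membrane and endosomes, giving edges and dots. Your subculture shows that the dye and handling are fine, and one big vacuole is normal for an old culture.

If you simply want good vacuole pictures, use growing cells. Dilute an overnight culture to about OD 0.15, grow to 0.5 to 0.8, and stain as usual. Allow an extra hour or two when starting from a two-day culture, because of the longer lag.

If you need the two-day state itself, label with 20 to 40 µM dye for 30 to 60 minutes, then chase at 30°C with shaking and look after two, three and four hours. Edges fading as a ring appears around the DIC vacuole will confirm slow delivery and tell you which chase to use. Check each strain separately, since pep4Δ and atg15Δ cells can be slower still, and even a longer chase may not label them cleanly. Do the labelling, washes and chase in cleared spent medium from the same culture. Fresh medium might speed things up, but glucose starts changing the cells within minutes.

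Should rings still not appear, label the cells while they are growing, wash, and let them age in the dark. The signal dilutes with each division, so label late in growth. For regular work on old cultures, Vph1-GFP is more convenient because it needs no uptake, although it can form patches on the membrane and partly enter the lumen at this stage.

For today, your DIC images may be enough for vacuole size and number. Just don't score the red dots as fragmented vacuoles, and leave out any cells that glow throughout, as they are usually dead.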